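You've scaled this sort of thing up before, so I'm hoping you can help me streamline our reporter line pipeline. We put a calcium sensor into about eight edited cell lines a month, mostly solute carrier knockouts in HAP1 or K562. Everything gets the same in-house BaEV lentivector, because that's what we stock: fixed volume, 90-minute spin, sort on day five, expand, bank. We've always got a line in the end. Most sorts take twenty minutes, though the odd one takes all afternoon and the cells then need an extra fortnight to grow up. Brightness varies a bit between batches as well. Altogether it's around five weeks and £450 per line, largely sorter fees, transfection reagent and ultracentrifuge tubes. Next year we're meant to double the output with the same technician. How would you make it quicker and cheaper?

I'd switch to VSV-G and add puromycin selection to the sensor vector. Unconcentrated supernatant is usually ample for both lines, removing ultracentrifugation and most sorting. Make one large batch with PEI, titre it and freeze single-use aliquots. Transduce to about 30% for steadier brightness, select from 48 hours (typically 1 to 2 µg/ml, provided the knockouts aren't already resistant), and expect to bank in two to three weeks.

Check whether the marathon sorts were SLC1A5 knockouts. BaEV relies mainly on SLC1A5 (ASCT2), and its other listed receptor, human SLC1A4, can be hundreds to thousands of times less efficient, beyond what spinning recovers. The gap may differ in your cells, so compare their sort percentages. Banks grown from rare positives could be unrepresentative, so reconfirm the knockout and consider remaking them with VSV-G. If slow sorts follow virus batches instead, blame titre.

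Pilot two lines first, checking calcium responses. For future knockouts, editing a validated sensor-expressing parental would eliminate individual transductions altogether.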